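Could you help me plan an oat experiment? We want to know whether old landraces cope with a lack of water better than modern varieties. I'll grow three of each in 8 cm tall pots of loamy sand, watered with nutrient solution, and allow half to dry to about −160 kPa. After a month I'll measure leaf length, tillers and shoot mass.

Your dry treatment may also be a hard-soil treatment, so plan to measure both conditions. Such drying can roughly triple the penetration resistance of potted loamy sand. In young wheat, similar resistance stunts shoots despite abundant water and nitrate. That evidence covers a few cultivars and one soil, so treat it as something to check for in oats.

1. Give every pot the same nutrient dose, then top up with plain water. Otherwise dry pots get less nitrate. Water by weight so that all varieties dry at the same pace.

2. Make the check that matters most. Let oats dry spare, identically packed pots to the target. Push a 2 mm, 30° cone penetrometer 50 mm into these and into matching wet pots. If resistance stays low and similar, skip further hardening controls. Take any clear rise seriously, as 0.75 MPa stunts wheat and less might. The readings cannot say what restricts your oats.

3. Publish resistance and matric potential together, calling the trait sensitivity to soil drying. How the stunting divides among hardening, water deficit and nitrate supply isn't established.

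4. If hard-soil sensitivity interests you, grow the same varieties in sand columns standing in nutrient solution, with the water table 30 cm down. From transplanting, load a 14 cm surface disc with 17 kg, giving controls foam dummies. Expect about 0.75 versus 0.2 MPa. Compare stressed-to-control ratios with your pot ratios for each trait separately, since in wheat, cultivar differences in tillering and biomass under load don't carry over to drying. This test is workable, but it has no proven benefit for selection and cannot apportion the stunting in your pots.

5. If you need the cause, start by trying to vary soil strength and matric potential independently.

Until you have separated those stresses, frame the comparison as how landraces and modern oats respond to drying soil.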